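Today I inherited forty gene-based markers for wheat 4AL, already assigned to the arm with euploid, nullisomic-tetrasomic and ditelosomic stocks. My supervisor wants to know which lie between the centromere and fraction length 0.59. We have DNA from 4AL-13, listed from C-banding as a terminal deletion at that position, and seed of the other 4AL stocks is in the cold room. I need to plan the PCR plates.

The usual plan would be to run 4AL-13 and call everything that amplifies proximal, but that assumes everything beyond its break is gone. Banding can miss a small reattached fragment, and 4AL-13 is known to retain a subtelomeric one. Some markers from near the tip would land in my proximal list. Fresh DNA would repeat the mistake, and one distal control marker would probably miss the fragment.

So I will sow at least two independent lines with more distal breaks, one just beyond 0.59, and run all forty markers on them too. Anything truly proximal must survive in these smaller deletions.

I will call a marker proximal only if 4AL-13 and all the less deleted lines are positive. If 4AL-13 is negative and the others are consistent, it is distal. If 4AL-13 is positive but a less deleted line is negative, I will retest and place it from the other lines. Markers sharing that exception get their own bin.

The marker patterns should also decide the breakpoint order, since catalogue values are provisional. Finally, I will check my list against the assembly.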